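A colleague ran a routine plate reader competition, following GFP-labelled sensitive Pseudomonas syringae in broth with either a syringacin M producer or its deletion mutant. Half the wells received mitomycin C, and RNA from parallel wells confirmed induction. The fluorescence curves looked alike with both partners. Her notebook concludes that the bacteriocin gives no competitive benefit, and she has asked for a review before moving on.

Dry the established mixture and let it regrow before accepting that conclusion. Induced cells in broth probably retain their syringacin M, whereas drying frees it. Grow each mixture on paper discs on agar for 16 hours, lift the discs into about 33% humidity for 4 hours, then return them unrinsed to fresh King's B with a soft overlay containing 1 mM CaCl₂. At 48 hours from spotting, compare sensitive colony counts between mutant and producer mixtures, alongside undried controls. Continuously wet wells can miss the effect however strong the induction.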